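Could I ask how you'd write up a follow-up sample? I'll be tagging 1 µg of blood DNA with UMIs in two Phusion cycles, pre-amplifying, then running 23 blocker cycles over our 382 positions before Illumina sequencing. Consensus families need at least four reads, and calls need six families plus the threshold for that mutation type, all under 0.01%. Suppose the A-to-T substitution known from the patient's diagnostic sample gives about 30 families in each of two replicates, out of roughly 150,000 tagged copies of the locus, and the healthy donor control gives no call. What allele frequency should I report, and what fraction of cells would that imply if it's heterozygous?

I'd report an allele frequency of about 0.02%, implying about 0.04% of nucleated blood cells, or one in 2,500, if it's heterozygous in diploid cells. That's 30 mutant families divided by 150,000 tagged copies, doubled for the cell fraction. The blockers enrich mutant reads, but the tags went on beforehand, so the family count still reflects the input.

Could errors have made those families? Sequencing and late PCR errors are mostly outvoted within a family, so the ones I'd think about arise during tagging. At roughly one Phusion error per million bases per copying, two cycles over 150,000 copies would give less than one false family at this position, and A-to-T would be only a fraction of those. You have about 30, twice, at a substitution specified in advance, with no call in the donor. That also clears both calling thresholds, so errors don't change the result.

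I'd write it up as detected in both replicates at 0.02%, with a rough 95% counting interval of 0.015–0.026% from the 60 pooled families.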